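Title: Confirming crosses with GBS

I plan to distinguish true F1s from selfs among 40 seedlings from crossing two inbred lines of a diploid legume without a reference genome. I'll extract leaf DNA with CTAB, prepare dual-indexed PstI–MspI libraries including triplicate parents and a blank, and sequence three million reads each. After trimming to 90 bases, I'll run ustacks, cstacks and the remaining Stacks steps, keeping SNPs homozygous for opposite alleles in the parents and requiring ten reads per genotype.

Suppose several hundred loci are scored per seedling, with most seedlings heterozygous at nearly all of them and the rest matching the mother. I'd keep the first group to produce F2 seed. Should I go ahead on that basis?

A true F1 carries a paternal allele at every informative locus, so the question is whether that allele could be lost or falsely introduced on its way to the genotype table. A restriction-site difference could keep one parent's fragment out of the library, and divergent alleles could be split into separate loci during assembly in Stacks. Such loci would generally lack a call in one parent, however, and fail the requirement for opposite homozygotes. This reduces the marker count, but several hundred is ample.

Uneven amplification or sampling could still make an occasional heterozygote appear homozygous. The ten-read threshold limits sampling losses, and scattered errors would not turn a hybrid into a maternal match across hundreds of loci. These losses would also tend to exclude a true hybrid rather than admit a self.

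False heterozygosity matters more for the plants being kept. Collapsed paralogues can produce it, but they should also appear heterozygous in the replicated parents and be removed. They would not readily divide the seedlings into two clean groups. Paternal DNA contamination or misassigned reads would need to be abundant to create heterozygous calls at nearly every locus. Dual indexing limits misassignment, the blank provides a check on general contamination, and the seedlings matching the mother show that paternal alleles are not appearing indiscriminately. Leaf DNA also represents the seedling itself, without maternal seed coat tissue.

Stray pollen from an unrelated line would supply the expected paternal allele at only some markers, giving an intermediate pattern unlike the one described.

The heterozygous seedlings are very likely true F1s, and those matching the mother are very likely selfs. The risk of retaining a self on this evidence is small, so go ahead with F2 seed production as planned.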